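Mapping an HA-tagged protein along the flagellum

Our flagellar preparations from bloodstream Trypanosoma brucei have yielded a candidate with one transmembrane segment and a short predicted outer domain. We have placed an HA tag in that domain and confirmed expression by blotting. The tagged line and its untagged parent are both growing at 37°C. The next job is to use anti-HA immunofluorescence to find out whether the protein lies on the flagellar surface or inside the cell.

Fixation temperature can decide whether this tag is seen at all. A short outer domain may sit below the variant surface glycoprotein (VSG), and formaldehyde at 37°C seems to seal that coat against antibodies. Permeabilizing afterwards does not help, because detergent leaves the cross-links intact. Cool and wash the cells first, then fix at 0°C.

1. Before collecting the flasks, set the centrifuge to 4°C and ice both the 6% paraformaldehyde and the buffer. Room-temperature fixation may also cost signal. Use PBS, pH 7.5, with 40 mM sucrose and 10 mM glucose, since starved cells can release their coat.
2. Tip each culture promptly into five volumes of ice-cold buffer. Cooling must precede cross-linking.
3. Spin at 4°C, remove the medium and rinse cold, so that little serum remains.
4. Gently suspend the pellet in ice-cold buffer and mix 1:1 with the chilled fixative to reach 3%. Leave it at 0°C for 10 minutes. This is thought to preserve openings between VSG molecules.
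5. Rinse away the fixative twice, preferably cold, and attach the cells to poly-lysine slides.
6. Apply 5% BSA with 0.1 M methylamine for one hour to limit background, then add antibodies. Both can be done at room temperature.
7. Process a 37°C-fixed aliquot alongside, treat half of each preparation with 0.1% Triton, and keep the imaging settings constant. Few targets have been examined and the mechanism is inferred, so your tag needs its own test.

| Staining pattern | Likely epitope | Control to include |
|---|---|---|
| All four conditions | Exposed | VSG |
| Only with Triton | Internal | Tubulin |
| Only after cold fixation, without needing Triton | External, beneath the coat | ISG-70 |

Only ISG-70 reports whether antibodies can get through the coat. Use the untagged parent to establish specificity, a fluorescent fusion to check that cooling has not moved the protein, and non-penetrating labelling to support a surface assignment.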